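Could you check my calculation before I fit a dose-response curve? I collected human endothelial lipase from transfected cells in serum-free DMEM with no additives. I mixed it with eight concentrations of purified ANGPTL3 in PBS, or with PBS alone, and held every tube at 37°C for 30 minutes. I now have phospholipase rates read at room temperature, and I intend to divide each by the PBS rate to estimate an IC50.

Your calculation is appropriate. A separate baseline becomes necessary when some tubes contain heparin, which can hasten soluble endothelial lipase's decay at 37°C while also blocking ANGPTL3. You harvested in unsupplemented medium and added only protein in PBS, so none is present. Your PBS tube already accounts for ordinary decay over those 30 minutes.

Subtract the blank slope, calculate inhibition as 1 − (ANGPTL3 rate / PBS rate), and fit a four-parameter logistic curve against log concentration. Report the IC50 together with the incubation time and temperature.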